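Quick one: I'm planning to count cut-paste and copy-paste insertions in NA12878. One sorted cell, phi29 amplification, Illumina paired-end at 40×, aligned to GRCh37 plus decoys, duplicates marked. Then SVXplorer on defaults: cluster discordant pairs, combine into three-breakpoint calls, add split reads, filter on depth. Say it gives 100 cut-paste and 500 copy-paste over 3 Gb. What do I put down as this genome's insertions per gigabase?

Phi29 amplifies by strand displacement, making branched DNA in which a growing end can switch to a nearby template. That creates chimeras, often inverted and joining sites a few kilobases apart, very roughly once per tens of kilobases of product. With only two starting copies of each locus, an early chimera can become a large share of the local DNA. Shearing then gives many different fragments across the same junction, so marking duplicates won't remove it.

Those fragments supply just the discordant clusters and split reads that SVXplorer looks for. Requiring compatible clusters for a three-breakpoint call helps, but the artefacts are so numerous and locally concentrated that even a small fraction pairing up could rival your 600 calls. The depth filter can't rescue this, because single-cell coverage swings severalfold, while one extra copy raises diploid depth only 1.5-fold. That also undermines the cut-paste versus copy-paste labels. Meanwhile, allelic dropout loses real insertions, so you don't even have an upper bound.

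So I wouldn't put down a rate for this genome. The arithmetic gives 200 calls per gigabase, about 33 cut-paste and 167 copy-paste, but those describe this amplified library. NA12878 has public PCR-free bulk data, so run the same pipeline on that, check the calls against a long-read assembly, and divide the supported count by the callable gigabases.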